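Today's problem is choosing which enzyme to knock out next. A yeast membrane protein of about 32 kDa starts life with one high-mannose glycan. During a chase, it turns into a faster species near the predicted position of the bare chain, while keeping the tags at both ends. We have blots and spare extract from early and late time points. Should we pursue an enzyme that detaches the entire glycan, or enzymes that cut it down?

That choice rests on whether the late species retains any sugar, and a molecular weight ladder won't tell you. Mistake a stub for a bare chain and you may spend months on the wrong genes.

Make two standards from the early extract. Complete digestion with Endo H leaves one GlcNAc, and complete digestion with PNGase F leaves none. Remember to add nonionic detergent after SDS denaturation so that PNGase F works. You might expect identical bands, given a difference of 0.2 kDa. Yet migration also reflects shape, charge and detergent binding, and the Endo H product can sit visibly higher.

Put those standards in neighboring lanes, with the late sample beside the PNGase F lane, and keep the bands thin and evenly loaded. This separation rests on experience with one protein, so establish that it repeats with yours.

If it does, a late band level with the lower standard favors whole-glycan removal, while a slightly higher one favors enzymes that leave sugar behind. If the standards merge, get mass spectrometry before choosing your knockout.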